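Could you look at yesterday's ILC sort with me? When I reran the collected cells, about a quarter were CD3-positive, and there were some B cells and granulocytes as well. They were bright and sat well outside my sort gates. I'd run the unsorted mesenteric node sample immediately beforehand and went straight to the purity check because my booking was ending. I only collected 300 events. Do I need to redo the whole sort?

Probably not. This looks like carryover from the mesenteric node sample during the purity check. Sorting errors tend to sit near the gate boundaries, whereas bright T cells, B cells and granulocytes together suggest unsorted material. Your T cells amount to only about 75 events, which residue in the sample line could easily supply.

If you still have cells, I'd repeat the check:

1. Backflush, run cleaning solution or 10% bleach for three to five minutes, then rinse with water for the same time.
2. Record a fresh tube of buffer for a minute or two at the flow rate you'll use, and keep cleaning until almost nothing falls in the cell gate.
3. Run an aliquot with fresh viability dye, collecting 500 to 1,000 live cells if you can spare them. Some dimming after sorting is normal, and cultured cells may need restaining.

Meanwhile, plot CD3 against time in yesterday's file. Contaminants concentrated at the start support carryover, although a steady trickle doesn't exclude it. Also compare their proportions with the unsorted sample, since a similar mix points the same way.

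If the contaminants persist after a clean blank, they really are in the tube. Check that the sort used a purity mask and doublet exclusion, and ask the facility about the drop delay and any clogs or spraying. You could then re-sort the collected cells, accepting that you may lose up to half, and start again only if too few remain.

If everything is already lysed, test a little cDNA for Cd3d, Cd19 and S100a8 alongside unsorted node cells before paying for sequencing. If the cells are in culture, keep them going and stain for CD3 and CD19 at harvest.

Next time, reserve the last 15 minutes for washing, a blank and the purity check. With scarce ILCs, you can check the sorter using an abundant population collected in parallel and save your cells.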